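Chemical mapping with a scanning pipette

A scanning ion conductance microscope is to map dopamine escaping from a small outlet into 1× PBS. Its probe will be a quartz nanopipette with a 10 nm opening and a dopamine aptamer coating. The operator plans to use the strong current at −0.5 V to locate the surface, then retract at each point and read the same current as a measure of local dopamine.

The resulting map could look empty even where dopamine is present. Such pipettes report binding through their weaker current, with the pipette positive relative to the bath. Dopamine diminishes that current, while serotonin, though equally charged, enlarges it in a serotonin probe.

Before scanning, park the tip far from the surface and sweep between −0.5 and +0.5 V in blanks and standards. Confirm the direction and calibrate ΔI/I_blank at +0.5 V. Check a standard at the retracted height too, then take each settled chemical reading there at +0.5 V.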